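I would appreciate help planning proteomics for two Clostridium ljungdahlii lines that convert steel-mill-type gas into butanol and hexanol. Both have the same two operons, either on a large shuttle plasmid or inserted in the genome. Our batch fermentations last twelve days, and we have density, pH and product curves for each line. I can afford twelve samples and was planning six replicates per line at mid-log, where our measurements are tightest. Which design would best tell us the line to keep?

Each abundance value reflects what cells have made up to harvest, less what has been degraded or diluted by growth. That balance shifts during a batch. Plasmid expression may fall despite antibiotic while an integrated pathway keeps up, so six precise mid-log replicates could miss the difference you need.

Use three cultures per line and sample each twice. The essential harvest is at entry into stationary phase, located from each line's curves, with gas available and density not yet falling. Put the other in early exponential growth, and drop that one if money runs short. Use the same pH regime and, if both lines tolerate it, the same antibiotic exposure.

Quantify against peptide standards in nanograms per microgram of soluble protein, summing each operon and the whole pathway. Rank on the late values. Then divide late by early: a result clearly under one signals fading. Check for plasmid loss or deletions if expression is low.

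The supporting evidence is slim and correlative, so keep the line with better final titers if the two measures conflict.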